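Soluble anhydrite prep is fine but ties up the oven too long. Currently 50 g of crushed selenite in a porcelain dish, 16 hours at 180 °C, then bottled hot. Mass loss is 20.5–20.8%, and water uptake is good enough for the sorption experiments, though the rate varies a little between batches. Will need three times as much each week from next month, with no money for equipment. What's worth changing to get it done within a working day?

Spread it thinly and do all 150 g at once, still at 180 °C. Your loss is already close to the theoretical 20.9%, and most of the 16 hours is probably unnecessary. I'd expect three to five hours to be enough.

1. Crush to a consistent size, ideally below 0.5 mm, using a sieve if you have one. This should also reduce the variation in uptake rate.
2. Spread it about 5 mm deep or less on a clean baking tray or folded aluminium foil, roughly 20 × 30 cm.
3. Use a preheated oven with the vent open, since 31 g of water has to escape. Stir after the first hour.
4. On the first run, weigh hourly, quickly and covered, until 150 g has fallen to 119.2 g or less and two readings agree. Use that time plus 30 minutes thereafter.
5. Bottle it hot as before, but in several small, preheated jars so that each experiment gets unexposed material.

If it's still too slow, split it between two trays, then try 200 °C. Avoid going much hotter, which reduces reactivity and eventually gives insoluble anhydrite.

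Compare uptake with an old batch before switching, because grain size and heating time can shift the rate. For a series that must be closely comparable, blend enough batches to cover it.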